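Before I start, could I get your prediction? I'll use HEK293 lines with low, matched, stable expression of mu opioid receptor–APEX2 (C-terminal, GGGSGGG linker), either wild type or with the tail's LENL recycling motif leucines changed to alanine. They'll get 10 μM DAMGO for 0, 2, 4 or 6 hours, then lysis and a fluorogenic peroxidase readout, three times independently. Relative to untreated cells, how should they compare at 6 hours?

I'll begin with what produces the fluorescence. After lysis, the substrate reaches active APEX2 wherever it was in the cell, so internalisation alone changes nothing. Signal falls when the tag reaches lysosomes and is inactivated and degraded. DAMGO should internalise both receptors efficiently, but the wild type mostly recycles, whereas losing the LENL leucines should send more receptor towards lysosomes on each pass.

My first question is whether the tag could obstruct that motif. To erase the difference, it would have to disable wild-type recycling almost as thoroughly as the mutation does. That would be a real concern for a PDZ ligand needing a free carboxyl terminus, but LENL is an internal sequence, and the remaining tail and flexible linker separate it from the enzyme. Mu receptors also generally tolerate C-terminal fusions. I could imagine a modest shift in both rates, but I doubt it would remove the contrast.

Could something else hide the loss? Endogenous peroxidase activity and spontaneous substrate oxidation add background, which matters more at low expression, but it should be small beside APEX2 and can be subtracted using parental cells. Continued synthesis and briefly surviving tag in lysosomes will soften the decline, although six hours allows time for substantial degradation. If the motif made no difference, I would see two overlapping curves, since the lines share the same enzyme and are each normalised to their own untreated cells.

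I predict that both will fall below untreated levels, with the alanine mutant clearly lower. As rough estimates, I would expect the wild type to retain 60–80% of its signal at six hours and the mutant 30–50%, with the gap emerging at two to four hours. I am more confident of that ordering than of the percentages, and I would read it as LENL-dependent recycling protecting the receptor from downregulation.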